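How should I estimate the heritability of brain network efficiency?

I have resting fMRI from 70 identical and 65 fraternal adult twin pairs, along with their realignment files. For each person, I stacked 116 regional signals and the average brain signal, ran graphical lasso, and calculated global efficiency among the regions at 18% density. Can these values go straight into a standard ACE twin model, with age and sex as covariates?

Rebuild the networks first. Head motion is itself partly heritable, so a metric that tracks it can look heritable for the wrong reason.

Graphical lasso is prone to motion effects at about 5–25% density and largely escapes them only in denser graphs. Stacking the average signal with the regions sounds as though it should control for shared artifact, but expect the motion associations to stay as they were. Removing that signal before the fit reduces them. Perhaps the penalty suppresses the added node's edges, although the mechanism is unsettled.

1. Remove drift, white matter and cerebrospinal fluid signals, the six realignment parameters, their one-frame lags, and the squares of those twelve. This alone leaves motion dependence, even if you censor bad frames.

2. Make the essential change: regress each regional series x on the average signal g, using x = a + b·g + e. Run graphical lasso on the 116 residual series. Maintain a parallel analysis without this regression, since it can distort real differences.

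3. Choose penalties person by person to obtain equal densities across approximately 2–50%, including your 18%. Equal density does not by itself deal with motion.

4. For both analyses, correlate efficiency with mean framewise displacement at every density. Bootstrap the difference using identical resamples, drawing whole twin pairs. In your original fits, also inspect whether the average signal gained edges or changed any regional ones.

5. Fit the ACE model with mean displacement and mean connectivity, meaning each person's average pairwise correlation, alongside age and sex. Adjusting the finished metric generally works better than adjusting edges, and doing both offers no clear gain.

Report heritability for both analyses, with and without the added covariates. Adjustment can discard real genetic variance shared with movement, and leftover motion associations may be partly neural. Support for the graphical lasso advice is narrow and confined to young adults, so use step 4 to confirm it in your twins.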